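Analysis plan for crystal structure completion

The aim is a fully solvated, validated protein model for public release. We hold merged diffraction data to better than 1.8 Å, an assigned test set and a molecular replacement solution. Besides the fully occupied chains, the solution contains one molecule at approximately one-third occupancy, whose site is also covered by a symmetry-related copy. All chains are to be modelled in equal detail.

Because superimposed densities invite misassignment at any contour level, rebuilding will take place in a temporary threefold supercell. Twinning, symmetry errors and a real superlattice will be excluded beforehand.

We will triple whichever axis lets the two orientations and a vacancy pack cleanly in the same space group. The model will contain the partial molecule once and each ordered chain three times, all at unit occupancy. The corresponding index will be multiplied by three.

Separation depends on the reflection list. Before refinement, we will confirm that every possible supercell reflection, including the unmeasured two-thirds, carries a free-R flag, with earlier assignments intact. REFMAC5 will then complete the map with calculated terms.

Each cycle will comprise manual correction, regeneration of translated chains from one master copy, NCS-restrained refinement and geometry validation. Good supercell density will not count as confirmation, since it largely reflects the model.

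The released model will be returned to the measured cell without duplicates, with the partial molecule and its solvent at 0.33, and refined once against the original data. As the procedure is unproven beyond one-third occupancy near 1.6 Å, acceptance will rest on R-free and residual density after this run.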